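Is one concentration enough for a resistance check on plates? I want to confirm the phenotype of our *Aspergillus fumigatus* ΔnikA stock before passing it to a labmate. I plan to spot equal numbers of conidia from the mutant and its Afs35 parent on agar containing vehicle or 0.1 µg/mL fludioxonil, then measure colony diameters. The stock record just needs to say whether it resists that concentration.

Yes, one concentration answers that question. You would need a dilution series if you were using a strong dose to decide whether SakA signaling depends on NikA. In 18-hour mycelium treated for 15 minutes, the mutant partly induces SakA targets at 10 µg/mL, obscuring a dependence that is clear at lower doses. Your readout is colony growth at 0.1 µg/mL, where the strains separate well. That concentration inhibits wild-type growth on plates by roughly 90%, and ΔnikA resists it.

Pour the plates from one batch of medium with equal solvent, spot replicates, and incubate them together. Measure the colonies before they meet. Divide each strain's diameter on drug by its own diameter on vehicle, so that any difference in ordinary growth doesn't distort the comparison.

If the parent grows freely on the drug, check your fludioxonil stock and repeat the plates. If the parent is strongly inhibited and the mutant keeps growing well, record the stock as resistant to 0.1 µg/mL and pass it on.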